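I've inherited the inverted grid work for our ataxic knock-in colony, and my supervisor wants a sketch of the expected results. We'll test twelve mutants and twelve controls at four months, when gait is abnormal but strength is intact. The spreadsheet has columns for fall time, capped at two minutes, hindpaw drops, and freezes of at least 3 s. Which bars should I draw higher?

My first impulse is to make everything that looks precarious higher in the mutants. But that treats exposure to risk as evidence of incompetence. When there is a safe way through a task, the struggling performer probably sticks to it, and the able one has room to depart from it.

Here the safe way is four paws on the wire, which our mutants are strong enough to manage. If I label drops as failures, I may end up reporting a defect in the controls.

So I'll draw hindpaw drops much higher in controls, since hanging by the forelimbs can reflect better function, and I'll draw both latency bars near the cap. Ataxic mice are also known to pause more, although only for two or three seconds on average. Our freeze column could lose many of those pauses.

I'll rename the drops "hindlimb releases", keep them out of any error total, and try a 1 s freeze threshold on coded pilot clips. As these expectations come from just one model, I'll also check whether releases go with fewer beam missteps within each genotype.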